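You might take fed cells given bafilomycin for resting cells, and you would be wrong. The drug blocks the last step of cellular recycling so that turnover can be measured, but it also raises an initiation signal, probably through oxidative stress. Against that baseline, the starvation response can look too small.

Likewise, a tagged fragment used to follow a yeast prion protein can erase a mutation's effect on aggregate size, possibly by attracting the chaperones that break aggregates up. In both cases, something added to permit a measurement changes what is measured.

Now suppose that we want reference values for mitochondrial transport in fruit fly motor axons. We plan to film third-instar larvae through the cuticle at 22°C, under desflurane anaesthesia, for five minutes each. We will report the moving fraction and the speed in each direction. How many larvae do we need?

Every replicate here meets the same active substance. When an aid to observation acts on living tissue, replication only makes the shifted value more precise. Our anaesthetic stands where the blocker and the fragment stood, so we risk publishing tight error bars around a drug response.

In which direction? For flies, we must find out. In C. elegans touch neurons, the paralytic levamisole at 3 mM roughly doubles the moving fraction, even within the same restraining device, yet lowers anterograde speed by about a quarter. That is reason to suspect desflurane, and to examine each measure separately.

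So begin with about 15 larvae each under mechanical restraint, anaesthetic, and both, keeping pressure constant. If the combined group differs from restraint alone and resembles anaesthetic alone, the drug is responsible. Then calculate your sample size from the drug-free variance, and collect the reference values that way.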